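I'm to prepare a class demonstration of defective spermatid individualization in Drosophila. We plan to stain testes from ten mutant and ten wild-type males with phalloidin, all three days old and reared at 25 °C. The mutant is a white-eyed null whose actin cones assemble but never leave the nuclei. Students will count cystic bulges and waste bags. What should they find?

Immature males would be the obvious worry, but at three days controls will have plenty of individualizing cysts.

I am, though, judging a finished product by its machinery. That flatters a process whenever the visible step succeeds and a later one fails. Drug-pulsed malaria parasites can show more of an early sexual marker without yielding more sexual forms, possibly because only some sexual genes switch on. Likewise, fertile flies with orderly cones and large bulges can fail in about half their cysts, so calling them normal takes electron microscopy of enclosure and cytoplasm removal.

But that error needs cones that travel. Ours stay put, and without travel there is no individualization, so the stain will report the failure truthfully.

I expect bulges and waste bags in controls, and cones stranded at the nuclei in mutants. I'll go ahead with phalloidin alone and have students tally each male.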